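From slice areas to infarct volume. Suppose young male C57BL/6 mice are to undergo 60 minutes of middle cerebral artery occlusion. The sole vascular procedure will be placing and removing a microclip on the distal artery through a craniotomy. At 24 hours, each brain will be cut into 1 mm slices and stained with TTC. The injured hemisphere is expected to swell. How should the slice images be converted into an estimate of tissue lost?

Start with what generates the pale area. In mouse filament surgery, closing the common carotid can infarct the posterior cerebral artery territory in addition to the intended one, so a total may combine two injuries. Laboratories differ in what they find, and anyone doing that operation should score their own animals for hippocampal and thalamic damage. Here the clip sits on the distal middle cerebral artery, with the carotids flowing and nothing inside the vessels. That second injury has no trigger, so the usual calculation applies.

1. Photograph every slice with a scale and code the images, so that the person tracing them does not know the groups.
2. On each slice, measure the opposite hemisphere's area, C, the injured hemisphere's area, H, and the pale area, P. Direct measurement of P overstates tissue loss because the infarct has taken up water.
3. Find the surviving area on the injured side, S = H − P. Assume that swelling lies mainly within the infarct, so that S is close to its original size.
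4. Assume also that the hemispheres were originally equal. The injured side then began with area C, and the area lost is A = C − S. Equivalently, A = P − (H − C), which is the pale area minus the swelling.
5. Treat each slice as a slab of thickness t. Its lost volume is A × t, so the total is V = t × ΣA. With t = 1 mm and areas in square millimeters, V is in cubic millimeters.
6. To allow for brain size, calculate 100 × ΣA/ΣC, the percentage of the hemisphere lost.

Oblique cuts violate the symmetry assumption, so slice each brain squarely in a matrix. Proceed with the clip operation as planned, and report the corrected volume for each mouse.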